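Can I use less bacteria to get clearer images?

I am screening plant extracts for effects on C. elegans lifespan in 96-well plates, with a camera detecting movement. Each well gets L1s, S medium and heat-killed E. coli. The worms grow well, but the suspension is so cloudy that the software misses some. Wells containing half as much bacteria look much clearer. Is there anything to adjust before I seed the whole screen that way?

Keep your current food level until the worms are young adults, then wash them and dispense them into the clearer suspension, controls included. Heat-killed E. coli may barely cover larval needs, so halving it can leave you filming arrested dauers. Live food tolerates far greater dilution, roughly thirtyfold.

Evidence for that narrow margin is slim, and your preparation may differ. If you must seed L1s at half strength, first follow a few wells from the same batch for a week, and proceed only if nearly all reach adulthood.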